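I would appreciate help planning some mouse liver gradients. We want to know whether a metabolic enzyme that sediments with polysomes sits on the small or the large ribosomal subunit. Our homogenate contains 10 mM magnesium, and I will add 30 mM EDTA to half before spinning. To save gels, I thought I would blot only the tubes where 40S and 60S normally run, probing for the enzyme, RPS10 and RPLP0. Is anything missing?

You need to find the subunits by their rRNA first. In human lysate, this EDTA dose appears to strip essentially all RPS10 from the small subunit and some RPLP0 from the large one. That evidence is qualitative and narrow, so test it in liver. Treated subunits also sediment more slowly, which means your usual tubes may miss them.

1. Spin both halves together and save everything, including the loading zone.
2. Divide each fraction for RNA and protein extraction. Map 18S and 28S rRNA against absorbance separately for each half.
3. Confirm that EDTA collapsed the polysomes and 80S peak while leaving rRNA intact.
4. Blot all fractions beside input. Look for full-length RPS10 at the top, and adopt another small-subunit marker only if it follows 18S.
5. Divide each band by the proportion of its fraction loaded. Release is the corrected signal in light fractions lacking the relevant rRNA over the corrected total.

Compare your enzyme with the rRNA profiles. If it moves to the top, leave its subunit unassigned, since real ribosomal proteins can do that too.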